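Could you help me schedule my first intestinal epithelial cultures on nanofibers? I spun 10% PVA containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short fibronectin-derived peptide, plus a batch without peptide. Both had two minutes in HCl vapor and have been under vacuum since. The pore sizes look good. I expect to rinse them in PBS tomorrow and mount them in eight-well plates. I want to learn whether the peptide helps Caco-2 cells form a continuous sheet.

Replace tomorrow's PBS rinse with direct immersion in 1 M NaOH for 12 hours at room temperature. This matters more than anything else in your schedule. Your peptide can still diffuse out, and beginning with buffer, water or medium would cost you essentially all its benefit. Beginning with base holds it in the fibers, so you need no coupling reaction. Handle the bath as a corrosive, and treat both batches, since alkali itself can change adhesion.

Next, exchange culture medium until its pH remains the same as that of unused medium. Mount the membranes, give them 12 hours of ultraviolet light, and condition them in DMEM for 6 hours at 37 °C. Seed 30,000 to 100,000 cells in 500 µL per well.

A few hours later, shake one plate at 50 rpm for 10 minutes and count both attached and floating cells. Without shaking, most cells cling loosely even to plain PVA. Follow another plate for two days, looking for layers instead of aggregates.

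Test a membrane extract for toxicity, and put any aldehyde quench after the NaOH. Retention over weeks is unproven, so check it with labeled peptide before long differentiation cultures.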